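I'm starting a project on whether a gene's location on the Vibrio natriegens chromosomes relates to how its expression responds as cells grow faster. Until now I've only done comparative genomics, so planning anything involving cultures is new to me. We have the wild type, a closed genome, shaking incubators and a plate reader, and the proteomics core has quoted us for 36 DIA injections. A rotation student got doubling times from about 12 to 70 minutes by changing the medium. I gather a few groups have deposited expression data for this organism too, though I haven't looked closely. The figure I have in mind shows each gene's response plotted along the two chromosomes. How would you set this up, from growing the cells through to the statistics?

I'd use ten media with three independent cultures each, leaving six injections for a pooled QC. Your main hypothesis is gene dosage: overlapping replication rounds give genes near the origin extra copies during fast growth. Analyze the deposited data first and plan to combine them with yours, because one experiment's noise and choice of media can flip slopes and hide a weak gradient.

- Pilot media spanning your range at 37 °C, keeping salt near 2% NaCl and buffering well. Screen in the plate reader, but measure final growth rates in baffled flasks, one-tenth full, at 220 to 250 rpm.
- Grow one replicate of every medium per day. Dilute exponential precultures in matching medium to OD600 0.005 and harvest near 0.3, then chill, pellet, wash in cold saline and freeze. Use fresh plates, because this organism survives refrigeration poorly.
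- Save a second pellet for DNA sequencing, since coverage measures dosage directly. Randomize preparation and injection order.
- Fit each protein's log2 copy fraction against measured growth rate in limma, including day. Separately fit each deposited wild-type, steady-state dataset spanning at least twofold in growth rate. Check sign agreement, then average each gene's slopes, weighted by 1/(standard error)². Plot slopes along each chromosome with a running median.
- Regress slopes on origin distance, and test against circular shifts of gene order, because neighbors aren't independent. Repeat without translation genes, which cluster near the first chromosome's origin, and with each medium omitted. Subsample conditions too: if the correlation is still strengthening at full size, you're probably underestimating it.

Expect a weaker gradient on chromosome 2, which starts replicating later. The two finish at about the same time, so distance from the terminus gives you a useful shared axis.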